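A gel stained for hydrogenase activity under a few percent hydrogen can be blank where pure hydrogen reveals a strong band. Some forms of the enzyme probably need more gas to become active, and so appear to be missing.

Similarly, directly labelled antibodies find blood-borne tumour cells rich in cytokeratin, but overlook most with little until a secondary antibody boosts the signal. In each case, a test adequate for some targets erases others.

**Exercise**

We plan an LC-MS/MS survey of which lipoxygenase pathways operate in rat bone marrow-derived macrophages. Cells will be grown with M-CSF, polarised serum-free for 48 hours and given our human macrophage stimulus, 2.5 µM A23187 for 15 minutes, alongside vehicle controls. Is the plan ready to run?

**Solution**

An imported test strength is judging a new target, which may work yet fall short of detection. Ionophore matches the dilute hydrogen, and low-output pathways match the faint tumour cells, so working pathways could be declared absent.

In polarised mouse marrow macrophages, this treatment can be weak, and sterile-filtered *Staphylococcus aureus*-conditioned medium can give substantially more COX and 5-, 12- and 15-LOX products. Even there results are mixed and the reason uncertain, so for rats this is only a suspicion. First compare ionophore with 1% conditioned medium for 3 hours, including matched vehicles, a cell-free blank and viability checks. If ionophore understates capacity, the medium should reveal additional or more abundant products, and you should switch.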